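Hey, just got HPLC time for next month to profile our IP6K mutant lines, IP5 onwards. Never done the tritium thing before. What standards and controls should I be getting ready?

Get tritiated Ins(1,3,4,5,6)P5, IP6 and 5-IP7 as your core standards, plus 5PP-IP4, since IP6K also uses IP5. Check suppliers now, as you will probably need to borrow the pyrophosphates or make them from labeled IP6 and IP5 with recombinant IP6K1. Failing that, labeled yeast extracts make useful markers: ipk1 mutants accumulate IP5 and PP-IP4. Also make Ins(2,3,4,5,6)P5 from labeled IP6 with IP6K1 and ADP. It elutes before 5PP-IP4 and can rise with IP6K loss, masking the fall in 5PP-IP4 unless you integrate them separately.

Label the parental line alongside your mutants in three independent experiments, ideally with a complete IP6K knockout to define background and a wild-type rescue. Complete loss can strongly reduce the 5PP-IP4 peak yet leave an unidentified co-eluting remnant, which alone does not imply surviving IP6K activity. For mammalian cells, an hour with 10 mM sodium fluoride usually boosts the pyrophosphates and helps locate them. Also digest some parental extract with DIPP1, which removes pyrophosphates but spares the minor IP5 isomers that can elute near PP-IP4.

Start a pilot soon, because mammalian cells need three to five days of labeling. Try 10 to 20 µCi/mL tritiated inositol in inositol-free medium with dialyzed serum, and check growth. Spike standards into unlabeled cells during extraction to measure recovery, keeping everything ice-cold and neutralizing promptly to limit hydrolysis.

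Run a standard mix and blank each HPLC day, and normalize peaks to IP6 or total lipid counts. Before ordering, confirm that your radiation authorization covers the instrument, and choose a scintillant that tolerates concentrated phosphate.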